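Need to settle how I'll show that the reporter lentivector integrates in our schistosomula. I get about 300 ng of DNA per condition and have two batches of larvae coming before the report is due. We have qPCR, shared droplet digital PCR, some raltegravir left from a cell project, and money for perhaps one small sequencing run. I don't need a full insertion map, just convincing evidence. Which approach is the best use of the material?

I'd sequence vector-genome junctions by linker-mediated PCR. Junctions demonstrate integration directly, whereas ordinary qPCR and ddPCR also count unintegrated DNA, which persists with raltegravir.

- With batch one, harvest exposed and unexposed larvae around day five. Use 50 ng for ddPCR to check vector abundance.
- Fragment 200 ng, ligate linkers and run nested PCR outward from the LTR, blocking the internal vector product. Include unexposed DNA spiked with vector plasmid to reveal artefacts.
- Repeat with batch two, raising the dose if copies were scarce, and sequence everything together.

Look for multiple distinct junctions joining the exact LTR end to schistosome sequence. Skip the raltegravir arm, since antiretrovirals can fail to block integration in intact schistosomula. Spare larvae are better used on vector inactivated at 65 °C for two hours. If sequencing falls through, amplify between the LTR and an abundant retrotransposon, then clone and Sanger sequence the products.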